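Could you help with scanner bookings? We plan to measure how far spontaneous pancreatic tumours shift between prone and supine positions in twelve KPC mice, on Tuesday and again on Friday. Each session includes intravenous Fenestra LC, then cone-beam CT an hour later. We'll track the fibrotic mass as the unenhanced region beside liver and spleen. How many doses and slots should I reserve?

Before counting, look at your assumption that a poorly supplied tissue which starts out dark will stay so. An observation window suited to fast responders says little about what slow ones eventually do. Stimulated horse blood, for unknown reasons, reaches its peak oxidative burst much later than is reported for pigs, so a borrowed recording window makes it seem feeble.

Your late responder is the tumour. On Tuesday you would mainly see vessels, with the mass poorly defined. By Friday it would have accumulated Tuesday's dose, and your unenhanced region could be something else entirely.

Although Fenestra LC is a liver agent, KPC tumours become patchily bright by 24 hours, in places rivalling liver, and enhancement can last at least six days. The evidence comes from few mice, so first confirm it in a few ultrasound-verified tumours. Then reserve twelve doses at the supplier's recommended amount for Monday, and twelve two-position slots on each scanning day. Track the whole mottled mass, including its dim parts, and check the remaining contrast on Friday before reinjecting.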